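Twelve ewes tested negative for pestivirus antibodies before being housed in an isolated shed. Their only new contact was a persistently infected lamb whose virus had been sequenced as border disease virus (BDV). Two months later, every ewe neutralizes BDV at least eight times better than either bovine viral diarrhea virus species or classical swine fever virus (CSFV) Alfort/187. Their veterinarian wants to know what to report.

Antibodies to a CSFV-related ovine pestivirus can neutralize genotype 2 CSFV strongly but genotype 1 poorly.

**When does this cause mistyping?** It does so when the infecting virus is unknown and a genotype 1 strain, such as Alfort/187, alone represents CSFV. BDV can then rank first by default.

**Does that apply here?** No. These ewes seroconverted in isolation beside a source already identified by sequencing, so genotype 2 strains are unnecessary.

**What should be reported?** Report BDV antibodies. Every ewe passes the usual fourfold rule, and the result matches the known exposure.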